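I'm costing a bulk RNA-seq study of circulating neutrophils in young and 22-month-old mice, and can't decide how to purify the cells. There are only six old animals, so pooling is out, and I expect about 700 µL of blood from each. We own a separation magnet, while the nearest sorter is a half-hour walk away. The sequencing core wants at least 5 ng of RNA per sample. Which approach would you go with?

I'd use anti-Ly6G magnetic positive selection. It avoids transport delays, and bead binding has little time to alter transcription if you work cold and lyse immediately. Expect roughly 100,000 to 400,000 cells per mouse, which should usually clear 5 ng, though neutrophils are RNA-poor.

1. Check that the beads suit your magnet, then pilot the whole process on two or three spare young mice, which will probably give your lowest yields.
2. Collect into EDTA at a fixed time of day, with both ages in every batch. Note any tumours or enlarged spleens in the old mice.
3. Lyse red cells briefly and select at 4°C, repeating the separation for purity.
4. Check a small aliquot by flow, aiming for at least 95% neutrophils. Use CD11b, Ly6C, CD115 and Siglec-F, since the beads can mask Ly6G.
5. Lyse the rest immediately, extract with a micro column and DNase, and elute in about 14 µL.
6. Budget for Pico chip quantification and low-input libraries for every sample.

Negative selection is better if you also need cells for functional assays, but purity can shift with age and masquerade as differential expression. It can also lose neutrophils with platelets attached, which are common in mouse blood, and you have few cells to spare. I'd sort only if the pilot purity is poor or you need subsets, carrying the cells on ice and sorting straight into lysis buffer.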